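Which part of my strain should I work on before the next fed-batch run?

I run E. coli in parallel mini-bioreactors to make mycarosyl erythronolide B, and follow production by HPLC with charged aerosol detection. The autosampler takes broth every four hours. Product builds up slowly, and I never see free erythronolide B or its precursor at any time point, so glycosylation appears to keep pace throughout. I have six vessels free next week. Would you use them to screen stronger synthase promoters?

Best answer: Give three vessels to your producer and three to the same strain minus its sugar genes, with identical feeding and induction.

Your time course shows that whatever aglycone gets made is converted. However, the sugar pathway can itself slash how much gets made, without any intermediate piling up. No sampling frequency or detector will expose that using the producer alone.

With separate calibrations and recovery checks, add up the producer's glycoside and aglycones in micromolar, then divide by the control's aglycones. Call that R. A value of 0.1 would suggest roughly tenfold room, though you might not recover it all.

If R is that low, postpone the promoters. Knock out rmlC, wecDE and vioAB if your host has them, sparing rmlA and rmlB. This stops the diversion of TDP-4-keto-6-deoxy-D-glucose and can improve macrolide titre by an order of magnitude even when conversion was already complete. Follow with extra sugar gene copies, then synthase tuning.

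That estimate rests on desosamine in shake flasks, so confirm it against the parent in your reactors, diluting samples enough to stay within calibration.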